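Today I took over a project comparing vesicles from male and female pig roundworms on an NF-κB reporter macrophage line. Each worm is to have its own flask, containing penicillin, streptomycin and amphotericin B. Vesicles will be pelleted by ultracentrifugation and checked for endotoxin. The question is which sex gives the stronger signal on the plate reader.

A brighter well might simply mean that its worm carried mycoplasma. These bacteria can survive all three drugs, pellet with vesicles and activate NF-κB through TLR2, yet escape endotoxin assays and ordinary plating. I will therefore add ciprofloxacin at 10 µg/mL to every wash and maintain 5 µg/mL throughout culture. Each flask's daily harvest must pass mycoplasma PCR and plating before I use it. Evidence for these doses is slim, so I will also check contamination, motility and vesicle activity in spare flasks with and without the drug.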